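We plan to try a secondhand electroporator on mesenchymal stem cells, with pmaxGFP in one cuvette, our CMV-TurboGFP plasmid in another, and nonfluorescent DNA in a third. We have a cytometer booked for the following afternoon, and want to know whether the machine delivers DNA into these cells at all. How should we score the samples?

Two different labels will be read on one scale, which can mislead when a side property adds to the reading. Yeast arrays that measure transcription, for example, flatter short genes, so length gets mistaken for activity. Similarly, pmaxGFP's reporter gives brighter cells and more positives than its relative TurboGFP, and a fair ranking of vectors requires an identical reporter in both.

That error needs a conclusion drawn from the gap between plasmids, however. Yours is a yes-or-no question about the machine, and green cells from either cuvette answer it. The TurboGFP sample may well score lower without changing that answer.

Use ordinary percent positive, with the plasmids you have. Gate on live single cells, set the green threshold with the nonfluorescent sample, and look for a clear population above it. If either plasmid gives one, the machine delivers DNA.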